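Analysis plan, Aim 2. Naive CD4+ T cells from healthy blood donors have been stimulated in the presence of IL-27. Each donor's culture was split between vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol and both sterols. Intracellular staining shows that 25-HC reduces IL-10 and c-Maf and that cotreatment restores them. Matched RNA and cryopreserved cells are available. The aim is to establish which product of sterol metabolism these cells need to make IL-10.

Rescue data of this kind arise either when a supplement replaces something missing behind a persisting block or when it lifts the block. Although textbook feedback predicts deeper repression, soluble cholesterol given with 25-HC can restore SREBP-2 target expression. Staining alone therefore cannot identify the required product.

1. The primary analysis will establish whether repression persists under cotreatment. We will assay LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in every arm. Expression will be 2^(−ΔCt), with ΔCt defined as target Ct minus reference Ct, divided by the same donor's vehicle value.

2. That result will govern interpretation. Low transcripts with restored IL-10 will indicate a probable bypass. Restored transcripts will leave cholesterol supply, resumed synthesis and neutralisation of 25-HC unresolved, however complete the rescue, and no intermediate will be excluded.

3. To inhibit the pathway by another route, we will titrate atorvastatin around 5 µM, with and without 250 µM mevalonate. Suppression that mevalonate reverses will support a requirement for pathway activity. Mevalonate need not reverse 25-HC, which also represses later enzymes.

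4. Side branches will be tested by asking whether prenyltransferase inhibitors reproduce the statin effect and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol relieves it.

5. Any claim of depletion will require a cellular cholesterol measurement, including in the 25-HC arm. Limited evidence suggests that statin can lower IL-10 without changing total cholesterol, although totals can conceal changes in individual membrane pools.

If transcripts and IL-10 recover together, we will report that cholesterol counteracted 25-HC and that IL-10 tracked biosynthetic gene expression, with c-Maf as a candidate mediator only. Dependence on flux will remain a hypothesis pending isotope tracing, and a contribution from external lipid supply will remain possible. Because the mechanism of transcript recovery is unknown, step 1 will be repeated whenever the cell type, cholesterol formulation or culture length changes.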